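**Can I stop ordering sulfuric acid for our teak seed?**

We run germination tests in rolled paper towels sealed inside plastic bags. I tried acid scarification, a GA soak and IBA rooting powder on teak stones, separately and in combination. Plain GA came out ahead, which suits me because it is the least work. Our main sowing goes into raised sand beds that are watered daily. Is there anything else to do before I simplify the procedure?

Keep the acid until you have tried the full combination in those beds. A bagged towel behaves like a closed dish: it stays wet and nothing drains away. With stony seed, GA alone can win there and then fail in soil, where steps that seemed pointless or damaging can succeed together.

One untested explanation is that watering strips away GA unless scarification has helped it get inside. IBA powder may also encourage mold mainly where it never dries. The evidence is narrow, so check it on your teak.

Mark out randomized rows for untreated stones, each of the three treatments alone, acid plus GA, and acid plus GA plus IBA. Allow around 70 stones per treatment, spread over several rows, and take doses and acid time from your towel tests. Do the acid first, since it would degrade the hormones, then neutralize, rinse and dry. Soak in GA, dry, and dust last.

Water as usual, count for two months or longer, and compare live seedlings per stone using a binomial model that allows for row variation. If plain GA still wins, simplify.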